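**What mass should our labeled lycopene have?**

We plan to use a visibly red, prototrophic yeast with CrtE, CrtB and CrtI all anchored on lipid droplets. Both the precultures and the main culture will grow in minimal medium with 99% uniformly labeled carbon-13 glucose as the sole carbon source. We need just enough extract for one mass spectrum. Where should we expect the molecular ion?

**Best answer**

Most people would worry about unlabeled carbon from the inoculum, but your precultures are labeled too.

The other thing to consider is that three proteins occupy one limited surface. Occupants of a scarce space can push each other out, and on droplets this probably explains why several anchored enzymes sometimes make less than the best one alone. Labs get mixed results, so someone maximizing titer should check that comparison.

Such crowding changes how many molecules are made, however, and you are asking what each one weighs. Lycopene has forty carbons at any titer, and red cells contain plenty for a spectrum.

Use the strain as it is. Expect the radical cation to move from about m/z 536.4 to 576.6, with a substantial peak one unit lower from the residual carbon-12. Extract normally and scan a range covering both masses.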